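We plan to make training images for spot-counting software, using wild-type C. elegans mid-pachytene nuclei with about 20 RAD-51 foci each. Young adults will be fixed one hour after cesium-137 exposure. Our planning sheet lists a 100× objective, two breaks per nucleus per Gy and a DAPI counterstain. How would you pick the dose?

Your sheet includes a rate established elsewhere, and transplanted rules predict the cases they came from. An RNA-folding model trained on diverged relatives can overcall pairs in identical sequences, probably because it learned that conservation means pairing.

Your yield comes from crossover markers and mammalian cells. It suggests 10 Gy, which could leave your images too sparse.

For unknown reasons, these nuclei can gain just 0.7 foci per Gy, a third of the prediction. Use focus counts instead: totals of about 12 at 10 Gy and 25 at 30 Gy put you near 21 Gy. Labs' results are mixed, so count at 0, 10, 20, 30 and 45 Gy and interpolate. Avoid 60 Gy or more, which can also redistribute foci along chromosomes.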